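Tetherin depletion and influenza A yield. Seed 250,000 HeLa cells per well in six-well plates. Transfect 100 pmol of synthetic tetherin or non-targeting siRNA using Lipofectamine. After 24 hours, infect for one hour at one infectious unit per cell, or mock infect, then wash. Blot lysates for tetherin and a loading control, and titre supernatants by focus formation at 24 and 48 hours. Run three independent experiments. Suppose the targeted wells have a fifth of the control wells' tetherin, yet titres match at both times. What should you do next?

If tetherin were substantially restricting virus release, removing about 80% of it should raise the supernatant titre. HeLa cells express tetherin constitutively, so there was protein to remove, and the blot shows that the depletion worked.

Could the transfection itself have distorted the comparison? Lipid delivery of RNA can provoke some interferon signalling, and tetherin is interferon-inducible, so both sets of wells might differ from untouched cells. But both received the same reagent and the same amount of RNA, so any sequence-independent effect is shared. The fivefold difference was also measured directly in the cells being compared. Whatever transfection did to the baseline, cells with very different amounts of tetherin released the same amount of infectious virus. An untransfected well would describe that baseline without changing this conclusion.

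The result is also biologically reasonable. Influenza A is much less consistently restricted by tetherin than a sensitive virus such as Vpu-deficient HIV-1. Matching titres at both 24 and 48 hours, across three independent experiments, argue against a sizeable effect on accumulated yield. They leave room for a change smaller than the scatter of the focus assay, and a knockdown cannot say what complete absence of the protein would do, so the conclusion should be worded in terms of the depletion achieved.

The next step is to finish the analysis and report the negative result. Normalise tetherin to the loading control, calculate the targeted-to-control titre ratio for each experiment at each time, and give the mean and confidence interval on a log scale. There is no need to troubleshoot the transfection. Conclude that reducing tetherin by about 80% did not detectably change the infectious yield of this influenza A strain in HeLa cells under these conditions.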